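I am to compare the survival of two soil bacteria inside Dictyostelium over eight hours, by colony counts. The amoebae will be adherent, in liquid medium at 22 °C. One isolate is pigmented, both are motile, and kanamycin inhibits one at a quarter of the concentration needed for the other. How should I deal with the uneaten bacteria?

Anything I add to control the outside will bathe cells that feed by gulping fluid. Given hours, a poison meant for the medium can follow that fluid inward and harm what I intend to count. With kanamycin, the more easily inhibited isolate would look more digestible than it is.

I can only suspect this in amoebae. In macrophages, though, a mere 20 µg/ml left on for seven hours can invent a difference between strains, probably by that route.

So I'll use the lowest dose that kills both isolates within two hours, wash three times, take my baseline, and continue without antibiotics. A few pilot wells kept in low kanamycin should show whether the suspicion holds. For the real comparison I'll use drug-free wells, plating supernatants at the start, middle and end to check that regrowth stays small beside the lysate counts.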